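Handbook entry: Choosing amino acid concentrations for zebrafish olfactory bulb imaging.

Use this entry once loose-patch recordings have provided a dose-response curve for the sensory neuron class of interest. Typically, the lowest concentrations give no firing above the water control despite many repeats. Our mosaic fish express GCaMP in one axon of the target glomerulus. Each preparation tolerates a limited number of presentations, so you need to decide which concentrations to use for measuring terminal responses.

The usual approach is to start imaging near the spike threshold, which can overlook weak responses when dozens of labeled axons share a glomerulus. Pooling N axons improves detectability by up to √N, sometimes enough to overcome optical noise and reveal responses that electrodes missed. Our fish have one labeled axon, however, and its unlabeled neighbors contribute no indicator signal. With N = 1, the usual approach is appropriate.

1. Concentrate presentations at and above the spike threshold, because there is no pooling gain to justify an extended search below it.
2. Include water and one weaker concentration, because delivery differs between rigs and the threshold needs bracketing.
3. Measure ΔF/F over the labeled arbor and average repeats within each fish, since this reduces trial noise.
4. Accept responses that exceed water and grow with concentration, as these checks help exclude flow artifacts.
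5. Collect spike dose-response curves for any treatment groups before claiming altered receptor sensitivity, because calcium in even one terminal can change without a change in firing.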